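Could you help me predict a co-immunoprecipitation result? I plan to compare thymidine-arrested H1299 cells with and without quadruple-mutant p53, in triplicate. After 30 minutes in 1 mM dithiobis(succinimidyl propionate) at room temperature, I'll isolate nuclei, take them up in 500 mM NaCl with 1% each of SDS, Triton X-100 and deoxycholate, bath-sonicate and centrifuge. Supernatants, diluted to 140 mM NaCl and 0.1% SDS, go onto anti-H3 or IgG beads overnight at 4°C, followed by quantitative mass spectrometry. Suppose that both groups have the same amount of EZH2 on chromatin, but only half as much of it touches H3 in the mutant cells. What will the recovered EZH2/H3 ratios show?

Let's start with what can still hold EZH2 to H3 when the sample reaches the beads. DSP joins amines about 12 Å apart and essentially doesn't crosslink protein to DNA. We then add 1% SDS and 500 mM salt, which should strip histones from DNA and break most noncovalent contacts. What survives is mainly what we linked covalently in the cell.

Could we still be pulling down whole chromatin fragments, with EZH2 riding along on DNA? That would push our comparison towards 1, since total chromatin-bound EZH2 is equal. Triton softens the SDS, and dilution allows some rebinding, but this remains a strongly anionic, high-salt extraction. To hide the difference, EZH2 would have to be recovered mostly on surviving or reassembled chromatin, which is unlikely.

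We should also consider covalent bridges, such as EZH2 linked to another protein that is linked to H3. These need two or more successful crosslinks, so with modest DSP treatment we expect them to contribute less than direct links. If roughly a fifth of the control signal came from unchanged bridges, we would read 0.6 instead of 0.5, and still see the drop.

So we expect the mutant cells' EZH2/H3 ratio to be about half the control's after IgG subtraction, perhaps slightly higher. Both absolute ratios will be small because only some contacts get crosslinked, but that efficiency should largely cancel between groups. We just need to keep reducing agents out until elution, since they cleave DSP.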